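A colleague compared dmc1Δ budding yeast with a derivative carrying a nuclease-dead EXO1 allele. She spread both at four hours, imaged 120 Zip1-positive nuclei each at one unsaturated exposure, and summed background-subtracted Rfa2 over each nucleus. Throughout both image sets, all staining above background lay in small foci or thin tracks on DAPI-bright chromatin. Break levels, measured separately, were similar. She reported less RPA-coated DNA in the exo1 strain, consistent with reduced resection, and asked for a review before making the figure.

Her analysis is appropriate. Nuclear Rfa2 totals become misleading when spreads contain large RPA clumps in DAPI-poor regions. Such clumps can form without resection, and their frequency can vary with genotype, notably with Red1 dosage. They then add signal that says nothing about resected DNA.

In her images, all of the staining sits in foci and tracks on chromatin, and that holds for both strains. The sum over the nucleus is therefore already the chromosomal signal. A mask designed to exclude clumps would have nothing to remove, and there is no reason to build extra strains to set its cutoffs.

The ordinary requirements are also met. She compared prophase nuclei at the same time point, used one exposure without saturation, and subtracted background. Similar break levels make fewer breaks an unlikely explanation for the dimmer staining.

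She should plot the per-nucleus values as calculated, show the distribution for each strain, and keep her wording, which makes no claim about tract length in nucleotides. The figure can go ahead.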